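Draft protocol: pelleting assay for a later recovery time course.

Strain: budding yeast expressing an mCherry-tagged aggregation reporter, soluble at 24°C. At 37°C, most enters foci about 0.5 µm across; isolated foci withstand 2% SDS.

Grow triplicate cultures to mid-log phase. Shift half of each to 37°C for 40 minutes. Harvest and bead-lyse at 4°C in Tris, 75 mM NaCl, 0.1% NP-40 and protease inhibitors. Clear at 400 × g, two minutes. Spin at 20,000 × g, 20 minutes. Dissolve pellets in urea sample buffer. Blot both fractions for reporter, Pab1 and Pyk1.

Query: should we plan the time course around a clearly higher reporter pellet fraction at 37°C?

My first concern is whether real foci could miss the pellet. They might dissolve during cold lysis, as some heat-induced condensates do, but structures that withstand 2% SDS should easily survive 0.1% NP-40. They might also be lost in the clearing spin. However, a protein particle 0.5 µm across should settle only about a millimetre in two minutes at 400 × g, while 20,000 × g for 20 minutes is ample to collect it. Some will be trapped in debris, but with most of the reporter in foci, that should not erase the difference.

Could the material pellet and then fail to appear on the blot? SDS resistance makes that conceivable, since undissolved aggregates stay in the well. You are already using urea, though, which is a sensible way to solubilise them, and even incomplete recovery would leave a telltale drop in the supernatant band.

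Next I wonder whether the reporter could pellet without having aggregated in the cells. Unbroken cells should mostly go in the clearing spin, and Pyk1 will help reveal carryover. Precipitation in the lysate seems unlikely for a soluble protein in this mild buffer, and the matched 24°C half would expose it. Pab1 may shift only slightly, because 37°C is a mild shock for it, so a weak Pab1 response would not mean the assay had failed.

None of these looks large enough to change the design. Yes, I would plan around a clearly higher reporter pellet fraction at 37°C, and I am fairly confident you will see it. Go ahead as drafted.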